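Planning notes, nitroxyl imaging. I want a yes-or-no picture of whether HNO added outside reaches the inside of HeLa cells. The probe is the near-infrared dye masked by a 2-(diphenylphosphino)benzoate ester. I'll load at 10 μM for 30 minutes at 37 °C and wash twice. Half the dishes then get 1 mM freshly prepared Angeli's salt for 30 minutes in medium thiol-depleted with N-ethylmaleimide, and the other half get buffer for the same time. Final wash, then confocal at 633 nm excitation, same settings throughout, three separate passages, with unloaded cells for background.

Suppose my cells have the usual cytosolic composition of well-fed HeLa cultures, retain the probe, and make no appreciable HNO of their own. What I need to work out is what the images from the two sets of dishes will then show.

Your probe opens when HNO converts its phosphine to an aza-ylide, which attacks the neighbouring ester and releases the dye. Could glutathione or ascorbate unmask it too? They would have to cleave much of the probe within about an hour to erase the contrast. Neither can form the aza-ylide, and this hindered ester reacts only slowly with them. Any slow cleavage, including by esterases, should appear as modest background in both sets.

Glutathione matters more as a competitor. At several millimolar, it could leave the probe only a small share of incoming HNO, very roughly one part in a thousand. However, 1 mM Angeli's salt in thiol-depleted medium is an enormous supply relative to the volume of a monolayer. Even after losses to dimerisation, cumulative delivery could plausibly reach millimolar levels within the cells, enough to consume some glutathione and release detectable dye, which accumulates irreversibly. Scavenging should reduce the signal without abolishing it.

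Leftover N-ethylmaleimide could also enter cells and lower their thiols, increasing the response. It would not itself unmask the dye, but remove any excess and use the same medium for the buffer dishes.

I expect clearly brighter intracellular near-infrared fluorescence in the Angeli's salt dishes, with the buffer dishes dim and somewhat above unloaded cells. That supports a yes, HNO reaches the cell interior at this dose, although brightness will not give its concentration. Add the donor immediately after dilution, since its half-life at 37 °C is only a few minutes.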